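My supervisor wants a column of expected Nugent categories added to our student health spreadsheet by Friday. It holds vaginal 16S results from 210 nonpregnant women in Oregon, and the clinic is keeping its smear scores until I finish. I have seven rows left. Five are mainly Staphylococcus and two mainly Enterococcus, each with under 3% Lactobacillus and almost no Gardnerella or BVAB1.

These percentages arise from each taxon's share of amplified DNA, whereas a Nugent score comes from cells counted per microscope field. A tiny Lactobacillus share therefore need not mean a slide without rods. Awarding four points for absent lactobacilli would make all seven intermediate, but such communities most often read 0–3, for reasons still untested. I'll confirm their subtypes against reference centroids and enter "0–3 likeliest, higher possible," without calling them healthy. Few paired observations support this, so I'll compare each subtype with the clinic's scores once they are released.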